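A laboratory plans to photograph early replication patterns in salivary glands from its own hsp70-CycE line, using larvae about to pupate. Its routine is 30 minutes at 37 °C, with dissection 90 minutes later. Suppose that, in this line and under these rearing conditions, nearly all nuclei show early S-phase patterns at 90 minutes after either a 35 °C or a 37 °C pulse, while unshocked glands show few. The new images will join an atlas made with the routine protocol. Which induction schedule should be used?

The choice can be derived from what a fixed gland records. Each nucleus enters S phase at some time after the pulse, and its EdU pattern reflects how far it has progressed since then. A slide therefore has two relevant properties. The labeled fraction tells us how many nuclei have entered, and the range of patterns tells us how far apart they are in stage.

A useful early sample needs a moment when the slowest nuclei have started and the fastest are still early. If entry is too drawn out, no such moment exists. That is the difficulty in late third instar hsp70-CycE; SuUR glands from larvae reared at 18 °C. There, 37 °C scatters entry and takes around two to three hours to label everything, whereas 30 minutes at 35 °C achieves full labeling by 90 minutes.

Now apply the two requirements to this laboratory's line. Nearly all nuclei are labeled 90 minutes after 37 °C, so the slow ones have started. Their patterns are early, so the fast ones have not run ahead. Unshocked glands have few such nuclei, so the pulse is responsible. The required moment exists, and the routine already samples it. Whatever causes scatter elsewhere, cooling the bath offers no gain here, and an unchanged protocol keeps the atlas consistent.

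The steps are the usual ones.

1. Rear the line as before and pick larvae just short of pupation.
2. Heat shock them for 30 minutes at 37 °C.
3. Allow 90 minutes of recovery at room temperature.
4. Dissect the glands and incubate them in 4 µM EdU for 7–10 minutes.
5. Fix immediately, prepare the chromosomes and detect the label.
6. Assign each photographed nucleus a stage from its pattern.

Keep the 37 °C protocol and add the images to the atlas.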